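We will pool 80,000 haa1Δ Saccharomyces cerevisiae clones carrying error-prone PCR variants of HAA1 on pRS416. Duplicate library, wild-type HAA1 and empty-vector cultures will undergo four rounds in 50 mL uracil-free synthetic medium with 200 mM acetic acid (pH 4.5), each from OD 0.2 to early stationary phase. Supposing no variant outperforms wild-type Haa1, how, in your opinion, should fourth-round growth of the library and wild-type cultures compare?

Let's start with what the optical density sees. It reports total biomass, so it is dominated by whichever cells resume growth first and divide fastest. At pH 4.5 about two-thirds of the acetic acid is undissociated, roughly 130 mM, which is a severe stress. If we have no superior variant, our library is a mixture of wild-type-like, weakened and dead alleles, and it should start out behind.

Could that handicap last until round four? Going from OD 0.2 to a few units gives us roughly four or five doublings per round, so we have about 12 to 15 before the last round starts. Cells without working Haa1 should be heavily outgrown over that span. Even if only a quarter of the clones were fully functional, that would cost just two doublings in round one, and they would soon dominate. Mildly impaired alleles will linger, but by the same token they hardly change the curve.

Now, could chromosomal mutations give us extra tolerance with no better allele at all? Each inoculum holds roughly a hundred million cells, so some mutants will be there. However, one starting at one in a million needs about twenty extra doublings over its neighbours to take over, which is a very large advantage for so short a selection. A rare transformant carrying a mutation starts somewhat higher, at one in 80,000, but still needs about sixteen. Severe stress makes that possible, but our wild-type cultures undergo the same selection, as they do for physiological adaptation and plasmid copy number. We have little reason to expect a consistent library advantage.

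So we should expect the library and wild-type cultures to grow about equally in round four, with similar lags and rates and the library at most slightly behind. Both may improve on round one, and the empty vector should do much worse or fail. A clear lead in both library cultures would point towards better alleles, which we would confirm by moving the plasmids into fresh cells.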